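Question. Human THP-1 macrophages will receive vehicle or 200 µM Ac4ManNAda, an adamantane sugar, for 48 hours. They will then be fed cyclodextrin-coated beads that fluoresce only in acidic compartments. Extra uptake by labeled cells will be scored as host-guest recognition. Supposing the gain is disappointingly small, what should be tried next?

Model answer. Beads stuck outside the cells are unlikely to obscure the difference, because they stay dark.

More troubling is that the labeled cell is also the one doing the work. Measuring tools can disturb their living hosts, as when a heme-consuming sensor makes a normally heme-rich bacterial mutant heme-poor. Simply adding more sugar might therefore widen the gap by stimulating phagocytosis, which would be misread as better recognition.

This is only a suspicion for THP-1. In RAW 264.7 macrophages, however, 400 µM for 48 hours raises CD11b and drives CD86 and F-actin to about lipopolysaccharide-induced levels, without cyclodextrin or any nitric oxide response. Adamantane is probably the cause, as its soluble derivatives partly reproduce this while the sugar ManNAc does not.

Before raising the dose, compare these markers after vehicle, reagent, amantadine (up to 800 µM), fivefold ManNAc and dose-matched Ac4ManNAc. Then judge each dose by uptake of coated minus uncoated beads within one labeled batch.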